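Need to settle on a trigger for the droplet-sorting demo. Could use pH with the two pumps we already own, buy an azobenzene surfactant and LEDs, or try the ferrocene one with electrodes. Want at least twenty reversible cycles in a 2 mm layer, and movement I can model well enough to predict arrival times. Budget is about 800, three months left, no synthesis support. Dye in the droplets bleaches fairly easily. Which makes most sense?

I'd buy the azobenzene surfactant and LEDs, assuming these are oil droplets floating on water and the dye is just a label. Light switches it reversibly without adding liquid, so twenty cycles is realistic and the conditions stay steady enough to predict arrival times. Bleaching is the catch, but changing a dye is easier than fixing the drift in the other two systems.

1. Confirm the price and delivery of a ready-made, water-soluble surfactant such as AzoTAB first, since supply is your biggest risk. Aim to spend under half the budget on it.
2. Get 365 nm and roughly 450 nm LEDs with dimmable drivers, lenses and UV eye protection.
3. Start with about 2 mM surfactant and oleic acid droplets of a few microlitres. Light one edge of a droplet and expect it to move away from UV and towards blue. Cover the dish against draughts, and check that the cover transmits UV.
4. Image under dim red light and track the outlines. If colour identifies the droplets, test the dye for the full twenty-cycle dose and replace it with an oil-dispersible pigment if it fades.
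5. Measure speed against intensity, droplet size and distance from the spot, then predict arrivals from that fit. Reset with the same blue exposure between runs, because the UV-switched form persists for hours. Run a control with ordinary surfactant to check for movement from heating.

Ferrocene is the better choice if the dye must stay and fails that test, or if the azobenzene can't arrive within a month. It needs supporting electrolyte and controlled potentials, so borrow a potentiostat and watch for electrode fouling. I'd use pH only for a demo where you can replace the bath, because salt accumulates. In a 2 mm layer, molar acid and base feeds can also drive their own circulation, possibly through buoyancy, so you'd need to map that flow without the surfactant before predicting arrivals.

Give yourself until week six to get twenty cycles from one droplet, which leaves time to switch.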